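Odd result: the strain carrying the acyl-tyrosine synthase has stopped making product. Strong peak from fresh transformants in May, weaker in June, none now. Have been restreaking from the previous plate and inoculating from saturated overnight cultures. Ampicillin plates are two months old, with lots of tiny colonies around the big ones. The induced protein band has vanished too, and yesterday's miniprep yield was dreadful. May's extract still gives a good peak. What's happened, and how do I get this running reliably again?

Your cultures have almost certainly been taken over by cells that lost the plasmid. The tiny colonies are satellites, growing where beta-lactamase has destroyed the ampicillin. Old plates and saturated overnights weaken selection further, and each restreak favours nonproducers. That explains the missing band and poor miniprep, while May's extract clears the instrument.

Retransform the original plasmid, rather than yesterday's prep, into fresh expression cells. Use new plates with 100 µg/mL carbenicillin and, for a lac or T7 system, 0.5 to 1% glucose to suppress leaky expression. Pick a large, isolated colony within 16 hours. Grow the starter with antibiotic and glucose to an OD600 of about 0.5, then pellet and resuspend in fresh medium to remove beta-lactamase. Dilute 1:100 into selective medium without glucose and induce as in May.

Freeze some uninduced starter in 15% glycerol at −80°C, and begin every run from that or a fresh transformation.

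To confirm the cause, plate dilutions of the failing culture with and without fresh antibiotic. Far fewer colonies on antibiotic means plasmid loss. Similar counts point to a mutated plasmid or a host that has lost expression. Retransformation should fix those too, but sequence the plasmid if it doesn't.

If production fades again, move to a kanamycin vector or a tighter host such as BL21-AI, because acyl-tyrosines can themselves inhibit bacterial growth.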